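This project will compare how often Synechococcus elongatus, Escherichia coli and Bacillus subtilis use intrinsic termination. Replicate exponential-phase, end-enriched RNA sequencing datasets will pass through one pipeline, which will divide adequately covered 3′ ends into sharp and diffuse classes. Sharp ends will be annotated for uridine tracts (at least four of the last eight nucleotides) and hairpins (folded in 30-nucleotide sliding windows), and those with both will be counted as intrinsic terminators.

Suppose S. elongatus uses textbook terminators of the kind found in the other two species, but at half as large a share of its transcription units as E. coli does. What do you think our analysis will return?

The analysis should return a clear population of intrinsic terminators in S. elongatus, at roughly half the E. coli share of adequately covered transcription units. They will appear as sharp ends with a hairpin followed by a uridine tract, like those in the other two species.

The step I considered most closely is the uridine threshold, since excluding weaker tracts could make intrinsic termination look rarer than it is. Four uridines in eight nucleotides is a lenient requirement, however. Textbook terminators typically have about five to eight, and the rule allows interruptions. To distort the comparison, the cutoff would have to miss a much larger fraction in S. elongatus, whereas the premise is that its terminators are of the same kind. Shared losses cancel in the ratio. For illustration, true shares of 40% and 20%, each detected with 85% sensitivity, would appear as 34% and 17%, preserving the twofold difference.

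The rest of the design suits this target. A 30-nucleotide window accommodates a typical terminator hairpin, requiring a sharp end together with both sequence features limits chance matches, and a single pipeline treats the species alike. Express the counts per adequately covered transcription unit, so that genome size does not enter the comparison, and show the spread among replicates. I would run the analysis with the proposed criteria.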